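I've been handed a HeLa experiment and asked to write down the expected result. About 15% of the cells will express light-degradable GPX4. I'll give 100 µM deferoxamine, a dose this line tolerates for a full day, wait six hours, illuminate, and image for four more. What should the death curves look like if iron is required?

Chelator toxicity comes to mind first, but ten hours is well within what these cells tolerate. What I can't assume is that the concentration in the dish is the concentration at the target. An intervening layer can make a potent compound look inert. I remember that an oily transporter inhibitor loses much of its apparent strength in some artificial lipids, possibly through poor penetration, while the transporter carries on normally.

My intervening layer is the cell membrane. Deferoxamine mostly stays outside it, whereas triggered cells probably use iron within. Their curve could thus follow vehicle even if iron is essential, and I'd be wrong to reject ferroptosis.

I'll predict that deferoxamine may protect only the neighbors, despite the six-hour wait. Since laboratories get differing results, I need to test that directly. I'll add a condition with 100 µM 2,2′-bipyridyl, which does cross membranes, from an hour before illumination, plus an unlit toxicity control. I'll identify both populations beforehand and plot them separately. If iron is required, bipyridyl should lower both curves.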